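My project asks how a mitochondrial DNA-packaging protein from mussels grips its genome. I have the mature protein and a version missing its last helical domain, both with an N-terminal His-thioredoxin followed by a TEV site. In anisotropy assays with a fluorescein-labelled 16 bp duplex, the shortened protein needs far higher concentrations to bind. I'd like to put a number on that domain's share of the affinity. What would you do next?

I would measure the pair again without His-thioredoxin before quoting a number. Dividing your present dissociation constants assumes that the fusion affects both proteins equally. If it screens a secondary DNA contact, the complete protein may barely notice, while the shortened one loses its best remaining grip. You would then credit that extra loss to the helical domain.

Begin by predicting DNA-binding residues over the whole mature protein, including both ends. A basic patch next to the fusion would be a warning, though finding none does not replace the experiment.

Next, digest part of each preparation with His-tagged TEV protease. Pass the digests over nickel resin to trap the tag, protease and uncut protein, and check the flow-through on a gel. If the site will not cut, make a second pair tagged at the C-terminus.

Titrate all four proteins against 20, 40 and 60 bp duplexes at about 1 nM, in one buffer and at similar GC content, with replicates. Your 16 bp probe may be too short for several contacts to form together. Longer probes allow them and help expose effects of the fluorescein.

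At each length, work out R = KD(shortened)/KD(complete), followed by Q = R(fused)/R(cleaved). When Q differs from one by more than replicate error, the fusion is distorting the domain's apparent role. The number you want is the cleaved R, quoted with its DNA length. Either cleavage or a longer probe could change even the direction of the effect.

Also compare oligomeric states, for example by gel filtration with light scattering, because the domain may hold subunits together. If you move into cells, use an antibody against untagged proteins or compare tag positions that preserve mitochondrial import.

Describe weaker binding as a contribution, and reserve "required" for loss under every condition. How often tags mislead in this way is not established, so let your own Q decide.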